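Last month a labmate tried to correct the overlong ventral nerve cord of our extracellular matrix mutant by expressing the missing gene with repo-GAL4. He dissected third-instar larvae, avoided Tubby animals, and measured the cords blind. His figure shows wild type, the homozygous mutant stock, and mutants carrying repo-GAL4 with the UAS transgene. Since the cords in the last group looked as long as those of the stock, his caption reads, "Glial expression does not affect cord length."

That caption may dismiss a substantial rescue. The repo-GAL4 driver is a lethal insertion in repo, and one copy can lengthen an already elongated cord by nearly half. Getting back to the stock's length could therefore be a large improvement. Evidence for this enhancement is thin, so he should check it in our mutant. He needs mutants with the same driver chromosome and reporter but no rescue transgene (D), raised beside his rescue larvae (R). Rescue is mean D minus mean R, with its confidence interval. Until then, the caption should say only that cords remained abnormally long.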